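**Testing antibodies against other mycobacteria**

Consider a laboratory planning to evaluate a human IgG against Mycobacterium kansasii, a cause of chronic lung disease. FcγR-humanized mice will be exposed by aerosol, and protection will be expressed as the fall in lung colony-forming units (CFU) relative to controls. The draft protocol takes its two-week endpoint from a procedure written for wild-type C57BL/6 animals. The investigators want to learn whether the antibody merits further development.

Mice of one genetic background need not carry equal bacterial loads early in infection. With M. tuberculosis Erdman, untreated FcγR-humanized animals fall below wild-type animals in lung CFU at two weeks and match them by four. An endpoint borrowed from wild-type mice can thus offer less scope for detecting protection than expected.

For Erdman, a working arrangement is a challenge of about 18 CFU, intraperitoneal antibody at 50 μg one day before and ten days after, and lung plating near day 21. Neither the lag nor that schedule can be assumed for M. kansasii, so the timing is a starting point and the inoculum must suit the species.

Before using antibody, expose untreated humanized and matched wild-type mice in a single run, co-housing them where possible. Plate lungs from seven or eight of each on day 14, and from a further humanized group on day 21. Ask whether the humanized counts are sufficiently large and consistent to reveal the anticipated fall. Plan around day 21, and move to day 14 only if those counts support it.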